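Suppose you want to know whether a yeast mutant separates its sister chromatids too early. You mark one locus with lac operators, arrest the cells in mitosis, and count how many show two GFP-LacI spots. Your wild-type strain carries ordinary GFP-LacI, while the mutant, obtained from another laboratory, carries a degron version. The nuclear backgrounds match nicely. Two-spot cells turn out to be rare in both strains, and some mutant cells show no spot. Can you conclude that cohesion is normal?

Each spot you count is a population of repressors, continually arriving and being lost. They are lost by letting go, but also by being degraded while bound. So the apparent Kd is (koff + kdeg)/kon, the sum of those two loss constants divided by the association constant. Because LacI rarely lets go, a degron can leave an unsaturated spot something like fifteen times dimmer against the very same background.

Now separate the sisters. Each spot has half the signal of the pair, and you may miss one or both. A real cohesion defect could vanish from your counts. Would longer exposure help? With background shot noise dominating, you would need over 200 times as much.

Instead, give both strains the same stable fusion under a weak promoter. Plot background-subtracted spot intensity against nuclear background, find the plateau, and use the lowest expression near it. Check that separated sisters are reliably visible in anaphase, and then count again. That fifteenfold figure is only a guide from one degron, so measure yours at matched background.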